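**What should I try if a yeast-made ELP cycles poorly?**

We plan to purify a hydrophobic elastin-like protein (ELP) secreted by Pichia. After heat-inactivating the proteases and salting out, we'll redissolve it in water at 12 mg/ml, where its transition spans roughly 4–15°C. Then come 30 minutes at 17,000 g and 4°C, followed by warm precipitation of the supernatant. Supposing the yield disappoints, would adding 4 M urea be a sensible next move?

**Best answer**

With yeast most people would blame proteolysis, but you'll have inactivated the proteases before cycling starts.

I'd look at the fact that you are clarifying a solution at the very temperature where its solute starts to clump. When a transition is spread over many degrees, a clear liquid at its lower edge can hold both free molecules and small aggregates. How much ends up as sediment can then depend on how long you spin, probably because slow particles get more time to reach the bottom. Warming in the centrifuge may add to this.

Your half-hour cold spin could therefore put good ELP into the pellet you discard, making a mostly recoverable protein look too insoluble for water. For a secreted yeast product that is a suspicion, as the evidence comes from a single construct, which loses about a fifth in a brief spin and a third in a long one.

Shorten the spin before you try urea. At 4 M, urea can lift the transition beyond 50°C, leaving nothing to collect on ordinary warming. Spin matched aliquots for 2, 5, 10 and 30 minutes, and check their temperatures afterward. Measure ELP in both fractions by gel densitometry, correct for dilution and volume, and divide pellet ELP by the total. If I'm right, that fraction should climb with time. Adopt the shortest spin that removes the yeast contaminants.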